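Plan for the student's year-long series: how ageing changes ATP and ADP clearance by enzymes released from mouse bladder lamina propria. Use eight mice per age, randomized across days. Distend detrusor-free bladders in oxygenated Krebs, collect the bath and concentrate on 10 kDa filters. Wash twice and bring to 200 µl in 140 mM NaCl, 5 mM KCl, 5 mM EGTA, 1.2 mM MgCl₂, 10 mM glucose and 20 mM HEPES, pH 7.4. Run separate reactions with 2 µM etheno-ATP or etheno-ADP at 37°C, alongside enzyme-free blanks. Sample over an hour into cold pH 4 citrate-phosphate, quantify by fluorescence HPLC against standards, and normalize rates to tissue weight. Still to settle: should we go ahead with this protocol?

Much of this workflow suits the question. A 10 kDa filter should retain released nucleotidases while washing removes endogenous nucleotides. Etheno substrates may turn over differently from native ones, but they are reasonable probes for an age comparison. Cold acidic sampling should greatly slow hydrolysis, and the blanks cover spontaneous breakdown. Tissue weight can rise with fibrosis, though activity per milligram remains interpretable if reported as such.

The reaction buffer is more troubling. The enzymes are released into calcium-containing Krebs, then washed and assayed in 5 mM EGTA with no added calcium. EGTA leaves most of the magnesium free, roughly 1 mM, and NTPDases can use magnesium, so you may well see convincing hydrolysis. However, their rates and relative preference for ATP and ADP depend on the cation. EGTA also binds zinc tightly, threatening ENPPs and alkaline phosphatase, as well as the CD73 that converts AMP to adenosine.

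Using the same buffer at every age would be harmless only if it suppressed every sample by the same proportion. The bath contains a mixture of enzymes, and ageing may change that mixture. An increase in a calcium- or zinc-dependent component could disappear, while unequal effects on ATP and ADP hydrolysis could suggest ADP accumulation that would not occur in the tissue. Neither enzyme-free blanks nor HPLC standards would reveal this, because neither contains the affected enzymes.

I would go ahead after one change: omit EGTA from both the washes and the reaction buffer, and include calcium at the concentration in your Krebs, keeping the magnesium and HEPES. Make that substitution before the first cohort, since adding calcium later would not restore stripped zinc. I am confident that the present buffer risks misrepresenting physiological clearance, although I cannot say how large the distortion of the age effect would be.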